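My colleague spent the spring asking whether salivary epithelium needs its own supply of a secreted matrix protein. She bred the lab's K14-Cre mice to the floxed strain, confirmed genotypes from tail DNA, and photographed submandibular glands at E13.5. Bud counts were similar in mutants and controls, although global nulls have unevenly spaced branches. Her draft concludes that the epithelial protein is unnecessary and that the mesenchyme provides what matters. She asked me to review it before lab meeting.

Normal glands like these can arise in two ways. The epithelium may manage without making the protein, or enough cells may have escaped recombination to keep depositing it. Tail genotypes and bud counts cannot separate these explanations. Nor can the driver's reputation, because efficiency changes from one floxed allele to another. A line that starts early can conceal a defect that appears with a later line in the same tissue.

I recommended changing the conclusion straight away to: "We detected no change in bud number in K14-Cre; flox/flox glands at E13.5. Since deletion may be incomplete, the epithelium may still require this gene."

The most useful next experiment is to measure loss in gland epithelium as it branches, either in sorted cells or with an in situ probe confined to the floxed exon. Reporter fluorescence would establish recombination only at the reporter. A deleted allele fraction p means that between max(0, 2p − 1) and p of cells are null. If she found 75% deletion, a quarter to a half of the cells could still make protein.

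She should also repeat the experiment with an independent driver active in this epithelium, accepting later onset if necessary, and include animals carrying Cre alone. A flox/null design would help if recombination proves partial.

The scoring needs attention too. The global null alters spacing, which a count can overlook. I asked for angles and size-normalized spacing of identified branches at several stages, especially those formed after each driver turns on, along with the proportion of affected embryos.

Should the two lines differ, she must compare their deletion levels and look for activity in the mesenchyme. Even a clear mesenchymal role would leave room for an epithelial one.

Reports from different laboratories are mixed, so these checks may well support her first reading. With timely, near-complete loss, and preferably two concordant drivers, she could call the gene dispensable for the traits and stages examined.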